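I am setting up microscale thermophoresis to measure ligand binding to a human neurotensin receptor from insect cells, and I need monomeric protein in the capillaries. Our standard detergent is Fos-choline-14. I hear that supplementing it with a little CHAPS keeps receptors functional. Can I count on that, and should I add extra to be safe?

You can count on it for melatonin receptor MT1 from Pichia, whose monomers bind ligand with 0.1% CHAPS present and fail to bind in Fos-choline-14 alone. Extra is not safer, since CHAPS-rich mixtures turn MT1 into oligomers or aggregates.

With your receptor and host, it is only a promising first attempt. Solubilize small aliquots in 0.25% Fos-choline-14 with 0, 0.1% or 1% CHAPS, then purify in 0.1% Fos-choline-14 with 0, 0.1% or 0.5%, respectively. Keep cholesteryl hemisuccinate at one tenth of detergent weight. Check size and binding, and use the buffer that recovers the most functional monomer.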